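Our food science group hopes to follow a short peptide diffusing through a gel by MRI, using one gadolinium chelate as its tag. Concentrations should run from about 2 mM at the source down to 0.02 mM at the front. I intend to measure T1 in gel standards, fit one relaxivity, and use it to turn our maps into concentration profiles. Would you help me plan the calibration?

Some singly tagged peptides double their r1 over that span in saline. Should yours do so in gel, one slope would underestimate concentrations at the front.

Make triplicate standards at 0.02, 0.2 and 2 mM assayed Gd, with replicate blank gels and parallel Gd-DOTA standards. Find each r1 from [1/T1(standard) − 1/T1(blank)]/c, in seconds and mM.

If both series drift, recheck blanks and dilutions. If the peptide's values hold steady, keep your slope. If they alone rise, add intermediate standards and convert the maps using the measured rate-versus-concentration curve.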